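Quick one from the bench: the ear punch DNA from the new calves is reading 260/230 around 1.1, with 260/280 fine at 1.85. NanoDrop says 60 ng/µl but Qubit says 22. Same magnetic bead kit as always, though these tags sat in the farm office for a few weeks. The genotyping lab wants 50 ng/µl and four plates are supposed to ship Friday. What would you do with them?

I'd do a bead cleanup and elute in a smaller volume, testing a few samples today. Trust the Qubit: you have about 22 ng/µl of double-stranded DNA. First ring the lab and ask whether their 50 means NanoDrop or fluorescence, and what minimum volume they need. Cattle arrays often work at around 20 ng/µl, so they may accept the plates as they are.

There are three likely contributors.

- Carryover of lysis buffer or tag preservative best explains the low 260/230. Cleanup fixes that, and an extra wash should help next time.
- Degradation in the farm office could lower the Qubit reading while NanoDrop still counts the fragments. Run eight samples on a 1% gel beside a good older extract. A high band with some smearing is fine, but only a low smear means that sample probably needs replacing.
- RNA also inflates NanoDrop readings. If the low material disappears with RNase A, that's the cause, and it rarely troubles arrays.

For the trial, add 1.8 volumes of AMPure or similar beads to those eight, wash twice with fresh 80% ethanol, dry briefly and elute in a third of the starting volume of 10 mM Tris. At 80% recovery, 90 µl becomes 30 µl at roughly 53 ng/µl. That's marginal, so use a quarter if the lab's minimum volume allows. If Qubit confirms the recovery and 260/230 rises towards 1.8, do all four plates. Drying the DNA down would concentrate the contaminants too.

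Quantify every well with a plate fluorescence assay if you can, since an average of 22 will hide some poor ones. Re-extract those from leftover tissue, or request fresh punches or tail hair, and ship the rest on Friday. For the next batch, ask the farm to post tags weekly and freeze any dry ones while they wait.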